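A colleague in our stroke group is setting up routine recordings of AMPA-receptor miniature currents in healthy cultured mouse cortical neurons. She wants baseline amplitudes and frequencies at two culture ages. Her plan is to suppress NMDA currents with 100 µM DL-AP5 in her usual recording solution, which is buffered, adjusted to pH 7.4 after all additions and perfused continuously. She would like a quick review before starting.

Go ahead with the DL-AP5 as planned. At 100 µM it supplies about 50 µM of the D-isomer, a standard concentration for suppressing NMDA currents.

The choice of isomer matters when cells are mildly acidic. Around pH 7.0, both glutamate and the L-isomer in DL-AP5 directly enlarge currents through ASIC1a in transfected cells. In mouse cortical cultures deprived of oxygen and glucose at that pH, even a mixture of D-AP5, NBQX and LY341495 increases ASIC1a-dependent death. Those experiments call for pure D-AP5, with a knockout or PcTX-1 comparison before anyone interprets a lack of protection.

Her neurons, however, stay in flowing, buffered solution at pH 7.4, set after the drugs go in. Potentiation increases the channel's response to acid, and she applies no acid. Glutamate does not evoke an ASIC current at pH 7.4. She also has no deprivation step or survival outcome to interpret.

She should use the existing stock, record both ages under the same conditions, and analyse the events as ordinary AMPA-receptor miniature currents.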